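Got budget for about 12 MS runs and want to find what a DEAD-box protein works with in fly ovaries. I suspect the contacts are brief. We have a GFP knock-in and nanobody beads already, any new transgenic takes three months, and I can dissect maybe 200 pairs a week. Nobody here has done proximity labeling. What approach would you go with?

I'd use your GFP knock-in with light formaldehyde crosslinking, which can hold brief contacts and lets you start now. Run knock-in and control ovaries, each native and crosslinked, in triplicate. An existing GFP-only line is the best control, though untagged flies will do.

Start with 50 to 100 pairs per sample from yeast-fed females, about three to six weeks of dissection. Fix fresh ovaries in 0.1 to 0.2% formaldehyde for ten minutes, quench with 125 mM glycine and snap-freeze. Process everything together for label-free quantification.

For native lysis and washes, try 1 mM EDTA without magnesium or ATP, since blocking hydrolysis may prevent partner release.

Before spending any runs, titrate the formaldehyde by western, checking soluble bait and a likely partner, since overfixing sends granule proteins into the pellet. Also compare EDTA, magnesium and magnesium plus AMP-PNP by silver stain, as nucleotide recruits some partners and displaces others. If specific bands differ, consider native IPs with and without nucleotide as your two conditions.

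TurboID is the fallback if these add nothing, but it needs a new line and a localization-matched control.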